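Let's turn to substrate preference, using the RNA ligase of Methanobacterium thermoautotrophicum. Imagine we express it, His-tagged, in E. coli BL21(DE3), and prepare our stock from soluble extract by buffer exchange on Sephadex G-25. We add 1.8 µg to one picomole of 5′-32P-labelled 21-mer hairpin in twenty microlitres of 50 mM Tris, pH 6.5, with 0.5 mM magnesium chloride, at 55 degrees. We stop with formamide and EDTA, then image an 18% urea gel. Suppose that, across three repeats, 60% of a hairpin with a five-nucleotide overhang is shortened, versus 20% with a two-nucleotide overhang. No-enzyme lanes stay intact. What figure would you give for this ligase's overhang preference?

Dividing 60% by 20% gives three, but assigning that ratio to the ligase depends on what is in your stock. Sephadex G-25 removes salts and other small molecules while proteins pass through together. As described, the His tag is never used, so you are adding desalted E. coli extract, including its ribonucleases.

Those enzymes could readily give this pattern. Host 3′ exonucleases generally act more easily on a longer single-stranded tail and slow near a duplex. If yours are 3′ overhangs, five nucleotides would be trimmed more readily than two, leaving a shorter band that retains the 5′ label. Single-strand-specific endonucleases could also favour the longer tail. The no-enzyme lanes omit the host proteins along with the ligase, so they cannot distinguish the two.

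Would 55 degrees remove that background? It would inactivate some host enzymes, but there is no prior heat treatment, and others will survive or act before they unfold. You have only one picomole of RNA against 1.8 µg of protein, roughly 40 picomoles at a typical size. A nuclease making up just 0.1% of that would need only about fifteen turnovers to shorten 60% of the substrate. The ligase might have its own end-processing activity, but host nucleases are the likelier explanation here.

I wouldn't give a figure for the ligase. The threefold difference is an endpoint ratio for the extract. Purify the protein by nickel affinity, ideally with a heat step and a further column, and compare it with identically prepared empty-vector material and an active-site mutant. If shortening follows the ligase through purification and is absent from the mock preparation, measure initial rates on both hairpins and report that ratio.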